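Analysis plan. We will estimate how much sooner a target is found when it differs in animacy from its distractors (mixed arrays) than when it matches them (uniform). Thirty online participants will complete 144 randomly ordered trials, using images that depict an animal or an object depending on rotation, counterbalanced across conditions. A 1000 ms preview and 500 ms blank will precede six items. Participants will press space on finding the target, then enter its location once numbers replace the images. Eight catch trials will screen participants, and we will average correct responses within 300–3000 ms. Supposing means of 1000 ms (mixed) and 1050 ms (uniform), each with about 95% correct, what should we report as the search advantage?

I picture myself as a participant. I study the target for a second, hold it in mind through half a second of blank, and then scan six items. That gap is short enough for my memory of the target to stay sharp, and because trials are randomly ordered, I cannot know which kind of array is coming. When I find the target I press space, which stops the clock, so reading the numbers and typing add nothing to my search time.

Could I be pressing sooner on mixed arrays simply because I accept weaker evidence? I cannot set that strategy in advance, although the display itself might tempt me. But once I press, the images disappear and I must give a location, with only a one-in-six chance if I guess blindly. To save 50 ms through guesses made roughly 500 ms early, I would need to guess on about a tenth of trials, costing around eight percentage points of accuracy. Both conditions are about 95% correct, and wrong guesses are excluded from the means anyway. A subtler change in caution is possible, but nothing here points to one.

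Might the response window distort the difference? It would have to remove appreciably more slow trials from one condition. With means near one second, few responses should exceed three seconds, and trimming the slower condition's tail would tend to shrink the advantage slightly.

I would report a search advantage of 50 ms for mixed arrays, about 4.8% of the uniform response time, with accuracy near 95% in both conditions and no sign of a speed–accuracy trade-off. Its confidence interval should come from the retained participants' paired differences, since the two means alone cannot supply it.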